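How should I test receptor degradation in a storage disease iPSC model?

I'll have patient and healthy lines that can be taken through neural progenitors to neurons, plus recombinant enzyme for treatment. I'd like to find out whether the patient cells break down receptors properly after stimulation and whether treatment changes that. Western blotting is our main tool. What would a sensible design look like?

Use differentiated neurons and follow two receptors: the usual EGF receptor (EGFR) and the coxsackievirus and adenovirus receptor (CAR).

EGFR alone can miss both a defect and its correction. In 2D iPSC-derived neurons with MPS VII (homozygous L176F), it goes down normally whether or not you treat. CAR, which drops by over half in stimulated healthy neurons, doesn't budge, and recombinant β-glucuronidase brings its loss back to roughly normal. Other patients and diseases may behave differently, so this is something to check in your lines.

Set up healthy, patient and enzyme-treated patient neurons, each with and without ligand. Stimulate EGFR with EGF and CAR with canine adenovirus type 2 fiber knob. Stick with those pairs at first, since they differ in receptor and ligand as well as entry route, and a substitute might miss the difference that matters.

A reasonable first protocol, taken from progenitors, is to bind ligand at 200 ng/mL for 15 minutes at 4°C and then chase in fresh medium at 37°C. Harvest at 0, 0.5, 4 and 24 hours for EGFR, and at 0, 0.5 and 2 hours for CAR. Blot, correct for loading, and compare with the unstimulated wells. Make sure your healthy neurons clearly lose each receptor, and move the time points if necessary.

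If untreated patient neurons lose both normally, you have cleared those two receptors and no others. If CAR alone remains, describe a selective failure of ligand-induced receptor loss and look for its recovery in the treated group. A persistent band could reflect either failed uptake or failed digestion, so do surface labeling and a lysosomal inhibitor control before calling it lysosomal.

Finally, don't stop at a reassuring progenitor pilot. Progenitors from that same MPS VII patient clear both receptors normally. Budget for the differentiation and make your call in neurons.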